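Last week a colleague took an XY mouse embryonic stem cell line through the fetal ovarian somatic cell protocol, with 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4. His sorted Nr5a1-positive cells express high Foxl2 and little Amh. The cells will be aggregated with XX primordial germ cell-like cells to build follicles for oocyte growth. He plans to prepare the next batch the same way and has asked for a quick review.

This expression pattern arises because the protocol induces gonadal somatic cells and then lets them adopt an ovarian identity, even when they carry a Y chromosome. High Foxl2 with little Amh is the expected outcome at this fetal-like stage.

That outcome is a problem when someone needs Sertoli-like cells. In that case, the remedy is to inhibit WNT with 20 μM IWR1 on day 4 while leaving BMP4 and FGF9 unchanged. His cells, however, are meant to form follicles around oocytes. Ovarian identity is what he needs, and IWR1 would push the cells away from it.

He should go ahead with the standard protocol. That means keeping the early CHIR99021 for Nr5a1 induction, making the usual day 2 change, and giving 20 ng/mL BMP4 with 2 ng/mL FGF9 on day 4. He can harvest and sort on his normal schedule and confirm Foxl2 expression in each batch. Markers alone do not prove function, so he should still check that follicles form and oocytes grow in the combined aggregates.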